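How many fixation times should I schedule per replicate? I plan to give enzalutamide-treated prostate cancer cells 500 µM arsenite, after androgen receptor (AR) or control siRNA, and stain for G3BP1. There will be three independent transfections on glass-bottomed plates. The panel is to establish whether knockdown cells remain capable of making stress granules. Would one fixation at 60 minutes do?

Yes. A powerful stimulus can push impaired and normal cells to the same maximum, which misleads whenever a match is taken to mean equal performance. That risk is real for AR. Knockdown delays assembly under enzalutamide plus about 20 µM arsenite, but the gap closes around 75 minutes and disappears above 100 µM, probably because severe stress overrides AR's support.

Your dose may well conceal that delay. However, you are asking whether the cells can make granules at all, and slow cells that make them still answer yes. Keep 500 µM, fix both groups at 60 minutes in each transfection, and report whether granules form.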